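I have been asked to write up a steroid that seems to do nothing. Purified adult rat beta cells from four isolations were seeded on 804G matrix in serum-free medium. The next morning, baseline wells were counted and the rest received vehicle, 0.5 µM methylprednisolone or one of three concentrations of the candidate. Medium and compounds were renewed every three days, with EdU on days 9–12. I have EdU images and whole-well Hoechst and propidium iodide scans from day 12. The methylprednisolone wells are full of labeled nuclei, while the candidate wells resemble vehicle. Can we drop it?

A hasty write-up would say "inactive" on the strength of a few images, without the numbers or the concentrations to which that verdict applies. I need to supply both.

First, could these cells respond? Adult rat beta cells kept without serum can stop responding to glucocorticoids if they wait until day 6 for their first dose, even though they stay alive. A negative from such a plate would be inconclusive. These were dosed the morning after seeding, comfortably ahead of the day 3 limit, and treatment continued throughout. The methylprednisolone response agrees with that. Culture age is no concern here, so I will do the ordinary analysis.

1. I will score EdU-positive nuclei as a fraction of all nuclei, using one threshold across conditions. The pulse lasted 72 hours and began well over two days after dosing, so it was placed to catch a response.
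2. I will count live cells across the whole parallel wells, excluding nuclei stained with propidium iodide.
3. I will divide each live count by its day 12 vehicle count and by its day 1 baseline. The first ratio shows the treatment effect, and the second separates growth from better survival. Labeling alone cannot establish expansion.
4. I will check the size of the methylprednisolone effect, expecting roughly one and a half times as many cells by this stage.
5. I will average replicate wells within each isolation, then compare each candidate concentration with its own vehicle across the four isolations, giving confidence intervals.

If labeling and counts both sit close to vehicle, with intervals that exclude a useful gain, I will report that the candidate did not stimulate proliferation at the tested concentrations during treatment on days 1–12. We can then drop it, and there is no reason to repeat the experiment on another schedule.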